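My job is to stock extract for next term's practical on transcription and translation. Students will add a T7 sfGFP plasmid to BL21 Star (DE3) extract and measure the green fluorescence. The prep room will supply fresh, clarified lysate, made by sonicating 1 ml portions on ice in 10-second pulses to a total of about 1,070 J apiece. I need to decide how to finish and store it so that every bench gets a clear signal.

I should give this lysate a run-off before storing it. That means 1 hour at 37°C, another spin at 12,000 RCF for 10 minutes at 4°C, and freezing the supernatant in class-sized aliquots. I would ordinarily leave this out for BL21 Star with a T7 template. The prep room's dose, however, is about twice the routine one, and extract over-sonicated to that degree makes more protein after the treatment. Some of the loss may remain, so I will try an aliquot under classroom conditions.

Why would it help to warm a lysate that has already been treated harshly? The mechanism isn't known. Excess sonication may release mRNA, genomic DNA and debris that interfere with synthesis, and run-off may degrade or remove them. It could also be that the extra spin simply clears debris or aggregated protein. Doing both steps works without my having to know which.

I will run off this supply, and ask for about 540 J/ml next time so that I can skip the step.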